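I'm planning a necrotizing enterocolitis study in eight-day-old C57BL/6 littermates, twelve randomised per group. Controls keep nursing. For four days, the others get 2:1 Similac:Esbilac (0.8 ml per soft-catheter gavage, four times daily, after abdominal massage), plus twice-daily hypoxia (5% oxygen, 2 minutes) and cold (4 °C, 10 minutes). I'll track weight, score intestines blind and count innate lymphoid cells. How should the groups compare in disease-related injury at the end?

Formula, hypoxia and cold should together stress the immature gut, but each feed is also a physical load. An eight-day-old C57BL/6 pup weighs roughly 4 g, and its stomach comfortably holds roughly 0.1–0.2 ml. Your 0.8 ml is about 200 ml/kg per feed, a fifth of its body weight and at least four times that capacity. A soft catheter protects the oesophagus but cannot prevent overfilling, and massage beforehand will not make enough room. Expect reflux, aspiration, severe distension and possibly rupture, with hypoxia further endangering pups whose breathing is already compromised.

Separation also removes maternal warmth, which matters over four days, although an incubator readily deals with that.

As written, I would expect healthy, growing controls and heavy early losses among the gavaged pups, possibly from the first feeds. Any survivors may have worse intestinal scores, but you could not attribute those, or altered lymphoid counts, to necrotizing enterocolitis rather than overfeeding injury. Check whether 0.8 ml was meant as a daily total or is a slip for 0.08 ml. Pilot roughly 0.1–0.15 ml per feed about every three hours, adjusted to weight and agreed with your veterinarian. With that corrected, greater ileal injury and poorer weight gain than in nursing littermates are the likely results.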